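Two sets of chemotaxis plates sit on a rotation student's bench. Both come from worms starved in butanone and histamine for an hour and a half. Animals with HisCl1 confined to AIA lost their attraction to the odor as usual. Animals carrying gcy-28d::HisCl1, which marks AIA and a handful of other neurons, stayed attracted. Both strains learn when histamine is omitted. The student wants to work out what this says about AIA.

Concluding that AIA plays no part would confuse being replaceable with being uninvolved. Suppose learning needs either AIA or some partners. Silencing AIA alone then changes nothing, while silencing both prevents learning. Now suppose only the partners matter. The plates look identical.

These explanations differ when AIA is active and the partners are silent. Create that condition by expressing sense and antisense HisCl1 RNA from the long ins-1 promoter in the gcy-28d strain. If learning returns on histamine, AIA contributes, provided a matching GFP knockdown shows that only AIA is spared.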